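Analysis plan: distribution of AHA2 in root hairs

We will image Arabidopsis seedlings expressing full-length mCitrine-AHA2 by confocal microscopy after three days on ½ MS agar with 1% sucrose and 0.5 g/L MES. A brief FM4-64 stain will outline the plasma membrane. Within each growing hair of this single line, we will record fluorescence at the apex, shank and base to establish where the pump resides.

The medium would need special attention if we were ranking hair lengths between wild type and a line with activated, C-terminally truncated AHA2. Young roots of such lines acidify lightly buffered agar and end up with shorter hairs than wild type, whereas 10 mM MES puts them ahead. Our construct is full length, however, and our outcome is the position of a signal within a cell. There is no genotype ranking for buffering to overturn.

We will acquire median optical sections at fixed settings, avoiding saturated pixels. After subtracting background, we will trace the membrane using the FM4-64 outline and calculate mean mCitrine intensity in each region. Apex and base values will be divided by the shank value from the same hair to allow for differences in expression. Ratios will be averaged within seedlings, which will serve as replicates, and presented with confidence intervals and representative images.

We will proceed on the standard medium alone and report the distribution for those growth conditions.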